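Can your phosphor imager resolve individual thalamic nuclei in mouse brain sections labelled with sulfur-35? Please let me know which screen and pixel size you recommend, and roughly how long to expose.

Phosphor imaging with sulfur-35 can usually distinguish the larger mouse thalamic nuclei, such as the ventral posterior, mediodorsal and geniculate nuclei, provided their labelling differs from their neighbours'. Small intralaminar nuclei and subdivisions will blur. I can't confirm a particular instrument without its model, but expect real resolution of roughly 100 to 200 µm, whatever the pixel size.

I would start like this:

1. Use a high-resolution screen such as BAS-IP SR, if your scanner accepts it. An uncoated tritium screen helps with weak signal, but is easily damaged or contaminated.
2. Scan at 25 µm. A 50 µm setting is adequate for large regions, while 10 µm adds little real detail.
3. Erase the screen just before use and press thoroughly dry, 10 to 20 µm sections firmly against it. Avoid ordinary plastic wrap, which absorbs much of the signal.
4. Expose for about 24 hours for GTPγS binding or abundant transcripts, and three to seven days for weak in situ signals. Try spare slides first, with carbon-14 standards to check linearity.
5. Scan promptly, handling the screen in dim light, which protects the stored image.

Draw your boundaries from Nissl or acetylcholinesterase staining of adjacent sections. For smaller nuclei, re-expose the slides to BioMax MR film for roughly five to ten times longer, or use emulsion dipping for cellular detail with in situ probes.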